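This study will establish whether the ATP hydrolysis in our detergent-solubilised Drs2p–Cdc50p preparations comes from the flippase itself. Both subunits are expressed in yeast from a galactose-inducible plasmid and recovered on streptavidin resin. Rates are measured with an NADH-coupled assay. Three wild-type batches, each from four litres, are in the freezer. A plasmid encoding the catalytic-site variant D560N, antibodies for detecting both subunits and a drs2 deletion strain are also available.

The primary inactive control will be E342Q, which alters the actuator domain's dephosphorylation motif. It retains Cdc50p and gives wild-type yields. D560N removes the phosphorylated aspartate and leaves both subunits very poorly expressed, so four litres are unlikely to suffice. Contaminants carried by the complex would fall with it, making any loss of activity ambiguous.

1. We will construct E342Q first. Because it should still become phosphorylated, D560N will be reserved for work requiring no phosphoenzyme.

2. We will grow small cultures of all three strains together and blot equal amounts of total membrane protein for each subunit. If both are already scarce, we will not adjust the purification, since that cannot restore the yield.

3. We will load pilot eluates representing equal culture volumes next to a wild-type dilution series. Loading equal amounts of Drs2p would conceal a deficit.

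4. We will calculate r = (mutant complex per litre)/(wild-type complex per litre) and grow 4/r litres. A mutant requiring an impractical volume will be dropped. This measurement is necessary because the existing yield evidence is qualitative and limited to this complex in yeast.

5. Every preparation will be assayed in phosphatidylserine, with and without phosphatidylinositol-4-phosphate (PI4P). Flippase activity will be the rate with PI4P minus the rate without it.

6. Backgrounds will be compared per volume of equivalently prepared eluate. A background that stays similar despite very different Drs2p content points to a contaminant, even when gels look clean. We will not concentrate a scarce mutant to match wild type, as this could multiply its background by about 1/r.

7. We will confirm inactivity independently by testing for failure to rescue the deletion strain.

The control will be accepted if it has wild-type amounts of both subunits, comparable background, no PI4P-stimulated activity and no ability to rescue.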